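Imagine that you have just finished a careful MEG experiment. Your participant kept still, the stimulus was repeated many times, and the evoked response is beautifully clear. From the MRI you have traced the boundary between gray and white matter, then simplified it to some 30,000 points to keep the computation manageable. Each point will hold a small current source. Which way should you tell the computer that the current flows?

Most of us would say perpendicular to the surface, and then try to perfect that perpendicular by going back to the detailed mesh or averaging over a neighborhood. But consider three angles. Those refinements are worth about ten degrees. Even good MEG only notices about fifteen. So you should expect no reward in model evidence.

The third angle is twenty-five degrees. That is roughly how far you turn the source by aiming it at the corresponding point on the pial surface. We call this a link vector, and it can help because columns need not leave the white matter squarely.

To build it, start with paired surfaces and keep the same vertices and triangles in both when simplifying. Subtract the white position from the pial position, divide by the length, and compute new lead fields. Then invert your data with normals and with links, looking for a free energy advantage above three.

Do make that check, as the evidence remains modest. And remember that winning on fit does not reveal the actual columns.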